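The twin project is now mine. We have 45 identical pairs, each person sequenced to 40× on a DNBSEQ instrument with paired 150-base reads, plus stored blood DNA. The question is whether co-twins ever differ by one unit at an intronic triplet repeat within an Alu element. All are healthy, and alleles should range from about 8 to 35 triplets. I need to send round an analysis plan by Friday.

My default would be to run ExpansionHunter or HipSTR and subtract one twin from the other, but in an Alu those callers can miscall most carriers of longer normal alleles. Although 35 triplets fit within a read, hardly any reads will cover them with usable flank on both sides. A different short-read instrument doesn't change that geometry.

Could I just follow up discordant pairs? No, because both twins could lose the same long allele and look like matching homozygotes.

So all 90 people get long-range PCR from unique sequence outside the Alu, a gel, and nanopore sequencing. I'll aim for about 3,000 reads through the repeat each, though the minimum isn't known. The genomes will supply SNP haplotypes. I'll call alleles with TRGT using fixed boundaries, then inspect reads for stutter and dropout, especially where the gel or haplotype disagrees.

Changing basecalling models could itself create a twin difference, however deep the data, so everyone gets the same model. A subset goes for capillary sizing before I describe any count as exact.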